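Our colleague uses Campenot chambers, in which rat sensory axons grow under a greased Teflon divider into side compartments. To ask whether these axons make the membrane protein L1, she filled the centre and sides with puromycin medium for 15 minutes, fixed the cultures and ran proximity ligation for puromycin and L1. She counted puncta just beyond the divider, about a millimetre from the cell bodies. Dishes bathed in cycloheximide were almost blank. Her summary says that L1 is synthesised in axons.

The divider cannot establish origin when both sides receive label. Axons carry cargo underneath it, and a millimetre in 15 minutes requires about 1.1 µm/s, an ordinary speed for fast transport. Even a small share of the large somatic output could contribute, and cycloheximide everywhere would remove that too. For now, her summary should say that new L1 was detected in axons, with its source unresolved.

She should repeat the pulse with puromycin in the side compartments alone and verify that the central cell bodies remain virtually unlabelled. Sister dishes should receive it in the centre alone, where somatic puncta confirm labelling and any excess in the sides reveals crossover. A third set needs inhibitor on the axons before axonal puromycin. Throughout, she should keep the fluid level lower in the treated compartment and fix immediately.

Call the axonal densities A, S and B respectively, measured per tubulin-positive area at matched distances in independent cultures. With blank cell bodies, A above B supports local synthesis, and A above S strengthens it. Crossover is poorly characterised across proteins and devices, so she should gauge hers with (S − B)/(A − B) and try a shorter pulse if it is large.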